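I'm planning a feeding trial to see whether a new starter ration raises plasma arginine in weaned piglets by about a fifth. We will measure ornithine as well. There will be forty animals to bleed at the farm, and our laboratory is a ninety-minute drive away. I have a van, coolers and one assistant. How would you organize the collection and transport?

Most people would pack the tubes in ice and centrifuge them all back at the laboratory. Check that before depending on it. In mice, some blood samples iced for around two hours give very low arginine and high ornithine, likely as a result of the hold. That may not carry over to pigs, so treat it as a risk to test.

Borrow a portable centrifuge and bring dry ice for a pilot visit.

1. Draw EDTA blood from several piglets on each ration and halve each sample.
2. Spin one half immediately at the farm.
3. Keep the other on ice for your longest real delay, counting bleeding time as well as the drive, and then spin it.
4. Record hemolysis, quick-freeze each plasma directly after separation, and store it at −80°C.
5. Assay both halves together and compare them piglet by piglet, since an average could conceal occasional large losses.

Lower arginine and higher ornithine in the transported halves would confirm a handling artifact. If every pair differs by much less than your expected fifth, use the coolers. If not, separate and freeze the plasma at the farm.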